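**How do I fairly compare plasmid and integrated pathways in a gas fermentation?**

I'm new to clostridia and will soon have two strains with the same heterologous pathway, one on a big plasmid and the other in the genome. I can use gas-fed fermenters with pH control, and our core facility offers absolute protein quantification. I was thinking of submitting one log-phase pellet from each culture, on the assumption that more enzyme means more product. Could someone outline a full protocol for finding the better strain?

**Accepted answer:** Two such strains can contain about the same amount of pathway enzyme early on and be nearly threefold apart once growth stops. The established case is *Clostridium ljungdahlii* making butanol and hexanol through Hex#15 on CO2/H2, with one integration site. There, the plasmid level drops by more than a third under selection while the integrated level grows by around half. With another host, pathway or site, you need to check, because one log-phase pellet could conceal your best producer.

1. Start with a pilot, recording optical density, pH and products. This tells you when each strain's plateau comes.
2. Set up simultaneous triplicates with the same gas feed and pH settings. Provided both strains are resistant, give them the same antibiotic exposure too. Treating only the plasmid strain can exaggerate its disadvantage.
3. Sample twice, first in early exponential phase and then when each strain is entering stationary phase. This is the essential change to your plan. Take 15–50 mL, with more from dilute cultures.
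4. Cool the samples, centrifuge for 10 minutes at 4,000 × g and 4 °C, and put the pellets at −80 °C. Retain the liquid for product assays.
5. Ask the facility to quantify every pathway enzyme against peptide standards, reporting nanograms per microgram of soluble protein. Get operon subtotals alongside the overall sum, which can mask a poorly expressed operon. Add a native enzyme as a benchmark, but don't presume it is stable.
6. Work out late abundance divided by early abundance. Anything clearly under one warrants testing for plasmid loss or deletions. Don't eliminate a strain for it, as falling expression can coexist with good production.
7. Continue until product concentrations flatten, then measure final titers.

Use the two enzyme measurements to help interpret the result, and take forward the strain that finishes with the most product.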